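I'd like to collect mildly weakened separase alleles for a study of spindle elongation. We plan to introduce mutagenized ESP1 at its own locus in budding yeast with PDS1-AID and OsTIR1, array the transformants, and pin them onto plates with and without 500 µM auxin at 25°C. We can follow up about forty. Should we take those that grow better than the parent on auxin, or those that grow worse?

Your choice depends on whether knocking a protein down is equivalent to taking it away. Often the surviving portion goes on doing part of the job. In the proteasome, one docking tail looks dispensable when shortened by a residue, possibly because the stump still makes contact, and proves useful only when all three docking residues go.

Your stump is the 10–20% of securin that a degron can miss. It probably still activates separase while no longer keeping it in check. So although you might expect cells starved of separase activity, they can be suffering from a surplus. Picking the sickest could then collect hyperactive alleles and throw away the ones you want. A pds1Δ screen wouldn't sort them, as both classes can aggravate the deletion.

I'd take the better growers, after one pilot, since this behaviour is known from phosphosite alleles in a single background. Compare the parent carrying centromeric wild-type ESP1 with the parent carrying empty vector, at an auxin dose allowing poor but measurable growth. If extra ESP1 rescues or has no effect, my recommendation doesn't hold. If it worsens growth, pick the forty that improve most on auxin while growing normally without it.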